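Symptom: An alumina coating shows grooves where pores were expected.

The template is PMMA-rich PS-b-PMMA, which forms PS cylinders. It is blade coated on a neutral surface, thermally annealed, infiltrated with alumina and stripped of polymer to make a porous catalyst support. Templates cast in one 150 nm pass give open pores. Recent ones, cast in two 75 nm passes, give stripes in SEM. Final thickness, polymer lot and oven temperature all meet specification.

Likely cause: The extra pass has changed the cylinder orientation. Matching the final thickness does not guarantee matching structure, because a dried coat can survive recoating. The layers apparently develop domains separately before chains cross the boundary, and those domains then hinder mixing. For PS cylinders, this can turn a vertical film horizontal. Longer baking may leave it that way.

Diagnosis: Measure thickness after both passes to confirm that the lower coat remains. Anneal a 75 nm film to learn what one layer does alone, remembering that it may behave differently against a buried boundary. Next, follow how the layers join by quenching one-pass and two-pass 150 nm films below the glass transition at about 5, 60, 300 and 1200 seconds. Convert them to alumina and examine fractured edges. A difference that appears early and stays suggests trapping, even without a visible seam.

Remedy: Return to one pass, adjusting concentration or blade speed to reach 150 nm. The mechanism is inferred from qualitative evidence, so confirm that the pores run through before resuming production.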